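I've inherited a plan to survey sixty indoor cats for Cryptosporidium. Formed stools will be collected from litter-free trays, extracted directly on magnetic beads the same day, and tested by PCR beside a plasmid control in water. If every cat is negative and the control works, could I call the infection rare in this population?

That control never meets the specimen, and a specimen's own contents can conceal a target. Seawater analysts see this when one class of detergent masks another in a dye test. Here fecal inhibitors would do the masking, and I could mistake failed reactions for uninfected cats.

So I couldn't, since this extraction can leave nearly all cat samples inhibited, however normal the stool. After confirming on known positives that washing costs no signal, I'll shake each 100 mg in 1 mL of 2:1 chloroform:methanol in a hood, centrifuge, and extract the dried solids. That typically removes three to four cycles of delay. I'll accept a negative only if control DNA added to that extract runs within one cycle of water, and otherwise dilute or repurify it.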